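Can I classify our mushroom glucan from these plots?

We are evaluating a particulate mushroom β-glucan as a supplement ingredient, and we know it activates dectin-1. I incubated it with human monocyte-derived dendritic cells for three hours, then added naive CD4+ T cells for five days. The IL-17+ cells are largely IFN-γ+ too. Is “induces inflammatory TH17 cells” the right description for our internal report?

That label could blame your ingredient for an effect of your timetable. Dectin-1 takes many hours to generate active TGF-β, which suppresses IFN-γ co-production, so T cells introduced early can develop the opposite profile.

Rerun with the same donors under three conditions: 3 h priming, 48 h priming, and 3 h priming plus active TGF-β1 (20 ng/ml). Compare the share of IL-17+ cells making IFN-γ. If it falls in the last two, timing is the likely explanation. These timings are unconfirmed for your glucan, so follow TGF-β activation with reporter cells and state the interval in your report.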